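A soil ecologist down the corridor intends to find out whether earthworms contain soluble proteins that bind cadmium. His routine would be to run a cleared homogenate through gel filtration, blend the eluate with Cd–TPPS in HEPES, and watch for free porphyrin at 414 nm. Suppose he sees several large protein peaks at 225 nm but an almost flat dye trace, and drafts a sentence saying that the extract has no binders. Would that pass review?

He should repeat the run with 0.1% SDS in the post-column reagent before claiming anything. Protein samples can alter the wavelength at which TPPS reagent absorbs most, and a detector fixed at 414 nm may then overlook dye that has been freed. SDS at this strength can limit the shift better than more dilute detergent. The evidence for the shift is scant, and the reagent's record is with Pacific oyster material. For earthworms, interference is therefore a risk and SDS a first attempt at handling it.

The full reagent contains 0.1% SDS, 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. The column itself should run without detergent at 1 mL/min, so that the proteins separate before they meet SDS. He should again record 225 and 414 nm. A separate injection, with the reagent disconnected, will supply clean 1 min fractions.

Those fractions let him find out whether a flat trace means anything. He should take spectra from 400 to 450 nm of 2 µM TPPS containing no cadmium, first alone and then with his heaviest protein load, and repeat the pair in SDS. If protein moves the 414 nm band or changes its height, the extract interferes. If the two SDS spectra agree, the detergent has dealt with that effect. He must also show that, in SDS, Cd–TPPS alone holds at 432 nm and a known binder produces a signal.

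Should the band stay distorted, or either control fail, he needs to abandon the dye and measure binding by ultrafiltration with ICP-MS. Should the checks pass, he can use the SDS trace to locate candidates. It still cannot prove absence, because the detergent may unfold an earthworm protein and wreck its metal site.

He should delete the sentence for now and test the fractions that matter without dye or detergent before rewriting it.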